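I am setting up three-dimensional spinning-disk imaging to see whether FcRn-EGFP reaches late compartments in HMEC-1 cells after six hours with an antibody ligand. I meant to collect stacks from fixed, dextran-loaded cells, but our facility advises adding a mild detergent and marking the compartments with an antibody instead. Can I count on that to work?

Yes, for showing delivery to late endosomes/lysosomes. Saponin treatment with LAMP-1 staining reveals both receptor and ligand there in this system. With fixation alone, ligand-containing dextran lysosomes can lack detectable GFP even in neutral buffer. Whether the detergent or the change of marker deserves the credit is untested, so mature lysosomes themselves may not brighten.

Treat fixed cells for 20 minutes with 0.25 mg/mL saponin in neutral PBS, stain for LAMP-1, and collect stacks in neutral buffer. Judge delivery from those stacks, against no-ligand and untransfected controls.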